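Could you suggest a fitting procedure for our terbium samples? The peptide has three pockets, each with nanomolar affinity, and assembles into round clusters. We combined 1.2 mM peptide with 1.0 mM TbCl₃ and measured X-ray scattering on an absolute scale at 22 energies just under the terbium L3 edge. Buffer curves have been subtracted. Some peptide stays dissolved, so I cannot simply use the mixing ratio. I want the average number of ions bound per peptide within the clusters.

A standard homogeneous sphere will serve you well. That model becomes misleading when surplus lanthanide salt collects in aggregates and gets counted as bound. You have 1.0 mM terbium for 3.6 mM of tight pockets, so essentially every ion is coordinated and there is no surplus to collect. You have no reason to add a salt component.

First, separate your curves into nonresonant (I_S), cross (I_C) and resonant (I_R) parts. At each q, regress the 22 intensities using I = I_S + 2f′I_C + (f′² + f″²)I_R, where f′ and f″ are terbium's energy-dependent scattering corrections. Revisit the data reduction if I_R falls significantly below I_C²/I_S.

Second, treat each cluster as a uniform blend of water and peptide·Tbₓ, with radii following a lognormal distribution. If the complex occupies a fraction φ at density d, its number density is n = φdN_A/M. Its contrast is Δρ = nZ − φρ_w, with ρ_w = 0.334 e/Å³. Remember that the formula mass M and electron count Z both change with x, and keep your volume units consistent.

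Third, fit all three parts at once using I_S = Δρ²P, I_C = Δρ(xn)P and I_R = (xn)²P. Calculate P = rₑ²N⟨V²F²⟩ from the classical electron radius, the cluster concentration, the sphere volume and the normalized amplitude. Refine x, N, φ, d and the two size parameters.

Fourth, hold x at successive values and refine the rest to see how sharply chi-squared rises. Restrict d to realistic values, since it influences the ratio, and quote x with the resulting range. Expect a value below three, given your partly filled pockets.

Last, make sure that x multiplied by the clustered peptide concentration is no more than 1.0 mM. For confirmation, sediment, rinse and redisperse some clusters, then determine terbium by ICP-OES and peptide by ultraviolet absorbance. Rely on that assay if the fitted range is wide.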